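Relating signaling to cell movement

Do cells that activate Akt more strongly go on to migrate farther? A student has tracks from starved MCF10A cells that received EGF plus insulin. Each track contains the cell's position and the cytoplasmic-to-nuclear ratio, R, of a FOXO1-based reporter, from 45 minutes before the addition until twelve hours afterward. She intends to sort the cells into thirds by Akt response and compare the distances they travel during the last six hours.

Sorting by initial peak height could put cells in the wrong thirds and credit Akt with another pathway's link to migration. For roughly an hour after this stimulus, part of the reporter's export is independent of Akt. Baseline subtraction leaves that part intact, since it appears only once the growth factors arrive.

The student should therefore establish when R reflects Akt before forming any groups. She needs matched wells pretreated with vehicle or with either of two distinct Akt inhibitors. Fully inhibited cells should show a passing rise and then stay low. At each time, she divides the median change from baseline under each drug by the change under vehicle. Scoring can begin once both fractions remain close to zero. Until she has those controls, 90 minutes is a reasonable provisional start.

She then ranks cells by median R over 90–360 minutes minus their prestimulus median, ending any dividing cell's trace about 75 minutes before its mitotic drop. Provided the traces are not crowded against a ceiling, she can now form the thirds and compare distances.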